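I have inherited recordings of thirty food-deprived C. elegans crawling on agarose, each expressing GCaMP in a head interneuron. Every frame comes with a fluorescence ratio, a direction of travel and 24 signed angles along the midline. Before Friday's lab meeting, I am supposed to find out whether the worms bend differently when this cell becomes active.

These angles come from a travelling wave with turns superimposed. One tends to grow as the other shrinks, so summed bending could stay level through a real change. Signed means and phase tests could miss it too.

I'll run PCA on pooled wild-type postures, including turns, and rebuild each frame from the first two components, or eigenworms. That gives undulation, and everything left over counts as turning. I'll sum absolute angles within each part, keep forward crawling only, and average both amplitudes around calcium peaks, initially comparing windows of one to two seconds.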